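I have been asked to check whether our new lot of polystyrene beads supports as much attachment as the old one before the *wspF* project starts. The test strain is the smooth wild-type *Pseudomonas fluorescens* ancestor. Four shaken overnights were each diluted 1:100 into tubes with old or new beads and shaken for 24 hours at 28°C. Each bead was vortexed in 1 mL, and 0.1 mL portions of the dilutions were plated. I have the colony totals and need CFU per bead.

Are totals enough? With a wrinkly *wspF* mutant, I would want colony types scored in the inoculum and harvest, because smooth variants that shed costly matrix overproduction can spread within one shaken overnight. These tubes contain the smooth ancestor, though, which has no such burden to escape. Ordinary totals answer the question.

I will multiply each count by its dilution factor and by 10 to get CFU per bead. Then I will calculate the new-to-old ratio for each of the four cultures and report the ratios with their spread.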